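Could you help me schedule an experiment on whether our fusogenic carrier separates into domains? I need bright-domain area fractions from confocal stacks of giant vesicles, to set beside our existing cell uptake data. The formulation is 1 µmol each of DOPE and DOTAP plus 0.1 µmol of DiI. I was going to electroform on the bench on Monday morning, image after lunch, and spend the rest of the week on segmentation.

Grow Monday's vesicles at 3 ± 1 °C for three hours, or you will probably have nothing to segment. DiI makes up nearly 5 mol% of your carrier, which favors nonlamellar structures at bench temperature. Cooling is an empirical remedy that appears to keep the bilayers free to part. Use plasma-cleaned slides and more amplitude than for DOPC as well, though neither replaces it. Let the product settle in osmotically matched glucose on avidin-coated glass for 30 minutes at 20 °C. Then calculate bright area over total membrane area for sedimented vesicles only.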